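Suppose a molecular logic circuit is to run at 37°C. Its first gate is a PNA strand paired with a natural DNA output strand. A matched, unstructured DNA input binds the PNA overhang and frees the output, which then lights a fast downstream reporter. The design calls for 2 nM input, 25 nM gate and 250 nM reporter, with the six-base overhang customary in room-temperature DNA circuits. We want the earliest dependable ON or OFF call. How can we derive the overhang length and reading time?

Each unit of fluorescence begins with one input displacing one output from the gate. Because the reporter responds quickly, that displacement sets the pace.

Let I be the unreacted input concentration, C the gate concentration and k the rate constant. Then dI/dt = −kCI. The gate is in large excess, so C stays nearly constant, and integration gives I = I₀exp(−kCt). The fraction of the final signal present at time t is therefore 1 − exp(−kCt). Setting this to 0.9 gives t = ln(10)/(kC), or 2.3/(kC).

Here C is 25 nM. Inserting the reporter's 250 nM would make the predicted wait ten times too short.

Next comes k, which the overhang controls and which is the main design choice. In all-DNA circuits at room temperature, it levels off near six bases. For DNA invading a PNA–DNA duplex at 37°C, within the family of unstructured sequences that these figures describe, it rises roughly exponentially, by as much as a hundredfold between two and ten bases, without levelling off. Even ten bases only bring it towards 10⁵ M⁻¹s⁻¹. The slowness seems to reflect both the effort of opening PNA–DNA pairs and the higher temperature. Since the wait varies as 1/k, stopping at six bases lengthens it and risks calling an ON gate OFF.

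For ten bases, k = 10⁵ M⁻¹s⁻¹ gives 920 seconds, about 15 minutes, and k = 3 × 10⁴ M⁻¹s⁻¹ gives about 51 minutes.

Finally, replace these assumed constants with the circuit's own timing. In the working buffer at 37°C, add DNA inputs pairing with six, eight and ten overhang bases to excess gate, and include a no-input well. Record for at least an hour and until every signal is level. Subtract the control and find when each trace reaches 90% of its final height. Build the gate with ten bases unless a shorter version ties or wins, and make the ON or OFF call at that version's measured time.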